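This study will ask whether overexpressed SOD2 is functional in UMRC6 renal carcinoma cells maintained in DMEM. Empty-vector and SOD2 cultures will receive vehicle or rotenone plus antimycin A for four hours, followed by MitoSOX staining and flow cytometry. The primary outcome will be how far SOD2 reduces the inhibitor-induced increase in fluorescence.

Detecting suppression requires a response to suppress. With glucose present, some renal carcinoma lines barely respond to this treatment, so functional SOD2 could appear inactive. Removing glucose has little effect itself but permits a large inhibitor response.

Because findings vary among laboratories, empty-vector cells will first receive vehicle or inhibitors, with and without glucose. We will exclude dead cells using a spectrally separate viability dye and compare each treated median with its same-medium vehicle. SOD2 will be assessed in glucose-free DMEM unless this pilot shows a clear shift in ordinary DMEM.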